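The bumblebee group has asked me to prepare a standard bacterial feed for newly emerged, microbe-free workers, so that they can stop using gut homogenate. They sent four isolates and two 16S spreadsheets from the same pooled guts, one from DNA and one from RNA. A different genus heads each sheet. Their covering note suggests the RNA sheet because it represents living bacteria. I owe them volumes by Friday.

Avoiding dead cells is appealing, but I'll be dispensing by cell number, and RNA gives extra weight to ribosome-rich taxa. That could explain the switched leader. Correct membership won't necessarily save me, because badly proportioned symbionts can be worse than none.

I'll use the DNA sheet. With all suspensions at one viable density, each volume is total volume × that genus's mean abundance ÷ the four genera's combined abundance. Reports are mixed and may not transfer to bees, so I'll check survival and weight against homogenate-fed and microbe-free workers.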